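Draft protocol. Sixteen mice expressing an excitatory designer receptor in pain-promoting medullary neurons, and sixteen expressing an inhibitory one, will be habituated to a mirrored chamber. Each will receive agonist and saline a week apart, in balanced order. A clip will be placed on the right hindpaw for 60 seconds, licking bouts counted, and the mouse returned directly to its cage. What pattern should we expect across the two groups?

Comments. The design asks one tally to distinguish opposite changes. Yet an action can become rarer for two reasons: the drive behind it has weakened, or that drive has grown enough to bring on a competing action.

If these neurons act like pain-promoting ones elsewhere in the brainstem, which is not yet known, silencing them should reduce both licking and shaking. Activation could also lower licking bouts, probably because extra paw shaking would leave less opportunity to lick. That reversal rests on few animals, and the competition has not been tested directly. Nevertheless, you could see a decrease in both groups and conclude that both treatments relieve pain. Returning mice straight to their cages also discards a useful distinction, because activated mice may keep licking for minutes while controls quickly settle.

Revise as follows.

1. Film a baseline after dosing, the 60-second pinch, and five minutes after removal. Confirm in pilots that this outlasts control recovery.
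2. Mark the start and end of every shaking and licking episode, and report seconds and bouts.
3. Prespecify shaking time under the clip, licking under the clip, and licking after removal as main outcomes.
4. Read a loss of both behaviors, with movement intact, as reduced pain. Read extra shaking with prolonged licking afterward as a heightened response, even when licking under the clip declines.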